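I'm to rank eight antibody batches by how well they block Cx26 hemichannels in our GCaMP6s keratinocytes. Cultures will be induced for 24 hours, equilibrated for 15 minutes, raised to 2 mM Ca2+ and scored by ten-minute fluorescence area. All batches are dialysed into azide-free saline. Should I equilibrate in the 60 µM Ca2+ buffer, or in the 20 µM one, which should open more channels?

Preservative toxicity is the obvious worry with antibodies, but these are azide-free.

What gives me pause is that I'd be choosing a condition for its effect on one protein, while scoring ten minutes of a whole cell's behaviour. Such a score includes whatever the first event sets off. A condition that favours the first event can hamper the later ones, and if they supply most of the signal, I end up with less.

Here the first event is Ca2+ entry, which probably accounts for the spike within 20 seconds of add-back. Most of the area comes from a broad wave peaking at two to three minutes, possibly release from internal stores. If the unblocked cells lose that, the antibodies have little left to suppress, and good and mediocre batches could look alike.

Gating curves wouldn't tell me so, but dropping from 60 to 20 µM can abolish the wave in keratinocytes, perhaps by draining the stores. The evidence comes from just one line, so I'll look at our own traces, but the starting concentration has to be chosen to keep the wave. I'll use 60 µM for 15 minutes at room temperature. Before spending any antibody, I'll confirm that unblocked cultures show both phases and stand well clear of uninduced cultures and those given 100 µM flufenamic acid.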